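Electron microscopy of antibody fragments bound to an influenza protein is meant to reveal which sites vaccination boosts. The complexes are purified first, however, and weakly attached fragments possibly fall away. A boosted site can go undetected, so workers also map against older strains that those antibodies may grip better.

A bead assay for release of the kinase aPKC from its substrate has a comparable weakness. Isolating the pair probably washes out bound ADP, whose departure regulators appear to speed. Unless ADP is replaced, the regulators look dispensable. Both methods need a reversible attachment to outlast the preparation.

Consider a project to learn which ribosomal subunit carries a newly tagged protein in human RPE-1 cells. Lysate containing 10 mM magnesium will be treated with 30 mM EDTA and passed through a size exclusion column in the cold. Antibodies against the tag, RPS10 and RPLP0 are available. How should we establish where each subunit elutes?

Protein landmarks would also have to stay attached through disruption and separation, during which the least stable partners get left behind. EDTA supplies the disruption by relaxing rRNA, and the column removes whatever detaches, as the purification or washes would. We could misplace a subunit and misassign the tag. Unlike the antibody mappers, though, we have a direct landmark in each particle's RNA.

That matters because 30 mM EDTA appears to release essentially all human RPS10, which elutes late, apart from 18S rRNA. RPLP0 is partly released. Collect through the late fractions from treated and untreated runs, and locate 18S and 28S separately in each. Compare the tag with those profiles, treating late elution as inconclusive about subunit binding.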